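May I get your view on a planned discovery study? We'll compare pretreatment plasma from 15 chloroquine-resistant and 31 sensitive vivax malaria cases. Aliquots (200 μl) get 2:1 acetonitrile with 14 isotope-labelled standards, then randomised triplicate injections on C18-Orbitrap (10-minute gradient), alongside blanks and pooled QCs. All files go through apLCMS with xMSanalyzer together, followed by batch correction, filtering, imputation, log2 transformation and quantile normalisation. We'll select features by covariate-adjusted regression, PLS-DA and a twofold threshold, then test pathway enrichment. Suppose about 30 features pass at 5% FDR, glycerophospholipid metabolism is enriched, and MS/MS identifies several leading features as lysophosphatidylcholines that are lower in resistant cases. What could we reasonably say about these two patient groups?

One thing to consider is whether peak detection, noise removal or alignment could manufacture the difference. These steps can split or miss peaks, and imputation can magnify the errors. To create your result, though, the errors would have to track resistance and reach twofold across several related lipids. Your injections are randomised and all files are processed together, while lysophosphatidylcholines are generally abundant, readily detected ions, here supported by MS/MS. A software artefact is therefore unlikely.

Lysophosphatidylcholines also fall with inflammation and rise when plasma stands warm. Handling would have to differ substantially and systematically between groups, and nothing suggests that in samples taken before the outcome was known. Illness severity could contribute, so parasitaemia and fever belong among your covariates, but that mainly affects how the difference is explained.

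You could reasonably say that, in this cohort, patients whose infections proved chloroquine-resistant had a different pretreatment plasma profile, including lower lysophosphatidylcholines, consistent with altered glycerophospholipid metabolism. The enrichment probably draws on those same lipids, so it summarises the finding without independently confirming it. These are credible candidate markers associated with treatment response. Predictive use would need targeted measurement in a new cohort, and the data would not establish a resistance mechanism.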